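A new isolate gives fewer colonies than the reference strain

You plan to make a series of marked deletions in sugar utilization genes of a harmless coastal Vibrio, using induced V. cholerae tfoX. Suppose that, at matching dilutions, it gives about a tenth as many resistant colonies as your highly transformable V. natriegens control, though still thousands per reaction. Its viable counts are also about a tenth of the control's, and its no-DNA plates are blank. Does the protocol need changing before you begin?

Keep the protocol. Inducing tfoX alone can understate a strain's capacity when its transformation frequency is low but detectable. In that situation QstR may be limiting, and a comparison with tfoX-qstR co-expression is worthwhile.

Here the viable counts settle the matter. A tenth as many transformants from a tenth as many cells is the same frequency as that of your highly transformable control. The isolate is a strong transformer, and strong transformers need only tfoX induction.

Make the deletions in the usual way.

1. Prepare a linear donor for each target, placing the resistance marker between homology arms of the length that already works in this isolate.

2. Grow the strain with its existing tfoX plasmid at 30°C in LB with an extra 200 mM NaCl, 23.14 mM MgCl2 and 4.2 mM KCl. Maintain plasmid selection and induce with your working IPTG concentration, typically 100 μM.

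3. Dilute the induced cells into 28 g/liter Instant Ocean and add 300 ng of donor. Set up the customary tube without DNA, and use your normal incubation and recovery times.

4. Spread dilutions on selective and nonselective agar. Choose them to suit this isolate's cell numbers, which will mean about one tenfold dilution fewer than for V. natriegens.

5. Correct the counts for dilution and volume, and log the frequency as resistant colonies over viable cells.

6. Streak a few transformants to single colonies and confirm each replacement by PCR across its junctions.

Freeze a confirmed clone for each gene, and work through the rest of the series with the same tfoX plasmid.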